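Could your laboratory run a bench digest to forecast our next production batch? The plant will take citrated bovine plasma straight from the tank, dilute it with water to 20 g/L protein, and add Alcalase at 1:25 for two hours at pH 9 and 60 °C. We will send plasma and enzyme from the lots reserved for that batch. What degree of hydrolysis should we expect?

Variation between lots would be the usual concern, but you are sending the very ones you will use. Your feed is also crude, and substances that enter with a substrate can keep a reaction well below its potential. In this plasma, dialysable solutes take away between a third and a half of the measured hydrolysis.

That misleads anyone who reads the result as the limit of the proteins themselves. You are asking what your plant will achieve, and the plant will have the same solutes at the same concentration. Their effect belongs in the forecast, and removing them would make us promise too much.

Expect roughly 10%. We will dilute the plasma as received to 20 g/L, add 0.8 g/L of Alcalase, follow your conditions in the pH-stat, and report the two-hour value without correction.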